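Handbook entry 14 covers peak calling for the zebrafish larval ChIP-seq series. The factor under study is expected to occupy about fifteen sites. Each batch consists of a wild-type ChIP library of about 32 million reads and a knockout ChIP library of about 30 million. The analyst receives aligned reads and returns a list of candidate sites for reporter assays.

Run MACS2 on the complete libraries in the usual way.

1. Confirm the read counts. A sparse factor can lose peaks when its ChIP is roughly ten or more times deeper than the control, which calls for random subsets near the control's depth. At 32 and 30 million, these libraries are balanced.
2. Call wild type against knockout at q = 0.05. Little scaling is needed, and discarding reads would only risk missing weak sites.
3. Check the peaks in a biological replicate, because any single library can contain artifacts.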